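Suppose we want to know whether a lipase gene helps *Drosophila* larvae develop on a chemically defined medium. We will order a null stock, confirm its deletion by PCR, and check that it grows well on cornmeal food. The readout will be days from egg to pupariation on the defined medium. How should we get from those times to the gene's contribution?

The stock will be checked on one food and measured on another, and a background mutation can be nearly silent on only the first. This is known in *C. elegans*. The stock RB2355 is severely delayed on HT115 bacteria but not OP50, without RNAi, because of a mutation in the copper importer *chca-1* rather than its listed *lev-1* deletion. In flies, it is a risk to check.

Consider what produces a developmental time. Ignoring genetic interactions, on food f:

Stock time(f) = wild-type time(f) + G(f) + B(f)

Here G is the delay from the listed gene and B is the delay from the background. Subtracting wild type leaves D(f) = G(f) + B(f).

PCR shows that the deletion is present but measures neither term. Healthy growth on cornmeal shows that D(cornmeal) is small but puts no limit on B(defined). Even the extra delay, D(defined) − D(cornmeal), mixes both sources. Separating them requires changing gene and background independently, on the assay food. The steps follow.

1. Time the stock and wild type side by side on both foods, at equal density.
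2. Transfer washed eggs so that the assay food stays pure. Traces can shrink B: in the worm case, just 1% OP50 lessens the delay.
3. If there is extra delay, time an independent null on the defined medium. It shares G, so normal growth points to the first stock's background.
4. Outcross, genotype, and time those lines on the defined medium too. A line that has lost the deletion has no G, so remaining delay points to a second mutation.

With no extra delay, the stock's growth is cleared. If the background is responsible, use the independent null or an outcrossed deletion line that develops normally on the defined medium. Credit a delay to the lipase when independent alleles share it and a wild-type copy rescues it.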